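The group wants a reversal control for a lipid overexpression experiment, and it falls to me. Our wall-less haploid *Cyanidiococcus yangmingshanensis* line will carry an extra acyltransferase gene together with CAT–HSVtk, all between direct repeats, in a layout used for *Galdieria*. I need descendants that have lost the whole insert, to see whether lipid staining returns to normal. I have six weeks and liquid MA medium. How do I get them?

I'll be fishing out a rare loss by poisoning the cells that haven't undergone it, using a scheme from another genus. That only succeeds if the poison is lethal in the present host, which a relative's response can't promise. If it is merely a mild brake, the original population remains dominant and passes for the selected one.

By habit I'd reach for ganciclovir, but in *Cyanidiococcus* it barely checks cells expressing CAT–HSVtk. Why it does better in *Galdieria* is an open question. My supposed revertants would mostly still have the extra gene. If they stayed rich in lipid, I might wrongly attribute the phenotype to an unrelated mutation.

So the drug must be chosen for the genus, and here that means 5-fluoro-2′-deoxyuridine. I'll use 10 µg/mL in MA without chloramphenicol, bracketed by 5 and 20 µg/mL, with wild type and drug-free flasks alongside. After seven days I expect most insert-bearing cells to be dead and wild type to be alive. Outgrowth should come at about day 21, so I'll label the pale flasks to stop anyone clearing them away. I'll then isolate clones and stain only those that show excision by flanking PCR, lack the cassette-specific product and have regained chloramphenicol sensitivity.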